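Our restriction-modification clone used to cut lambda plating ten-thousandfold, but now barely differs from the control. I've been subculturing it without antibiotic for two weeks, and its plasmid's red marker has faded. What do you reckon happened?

Most of your cells have probably lost the plasmid. Without antibiotic, plasmid-free cells tend to outgrow the carriers, which explains both the faded color and the lost protection.

Go back to your frozen stock, or retransform with the original plasmid, and pick a red colony on selection. Grow it with antibiotic and titer lambda alongside the empty control. Use phage grown on a host lacking your system, since lambda recovered from the clone will be methylated and escape restriction.

To confirm the cause, plate equal dilutions of the current culture with and without antibiotic. Far fewer colonies on selection means plasmid loss. Similar counts with pale colonies suggest a deletion or other plasmid mutation, or possibly a resistant contaminant. A miniprep and digest or whole-plasmid sequencing will sort those out, though restarting from stock fixes them all.

If this culture is all you have, spread plenty on selective agar and test several of the reddest colonies. Sequence one that restores the full ten-thousandfold effect, because a colony can stay red while carrying an inactivated restriction gene. Freeze it in 15 to 20 percent glycerol straight away, and start future experiments from a fresh selective streak.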